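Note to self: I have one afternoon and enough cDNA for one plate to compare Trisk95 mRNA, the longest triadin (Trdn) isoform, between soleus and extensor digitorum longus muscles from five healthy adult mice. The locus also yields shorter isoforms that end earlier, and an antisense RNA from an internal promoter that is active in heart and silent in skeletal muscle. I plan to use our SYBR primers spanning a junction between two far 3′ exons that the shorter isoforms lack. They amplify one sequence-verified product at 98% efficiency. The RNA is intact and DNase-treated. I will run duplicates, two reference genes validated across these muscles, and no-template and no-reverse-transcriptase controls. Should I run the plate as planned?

With only one plate, the thing to ask is whether anything other than Trisk95 could produce a difference between soleus and extensor digitorum longus in this assay.

The shorter isoforms come to mind first, since their abundance could well differ between slow and fast muscle. But they lack both target exons, so these primers have nothing to amplify in them. The antisense RNA deserves a closer look, because ordinary SYBR qPCR cannot tell which strand a cDNA came from, and an overlapping transcript could be counted as the target. To do that here, it would have to be present and carry the same joined sequence. Its promoter is silent in skeletal muscle, and an RNA from the opposite strand would not be expected to reproduce the sense splice junction anyway. Both samples are healthy skeletal muscle, so that worry goes.

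What about genomic DNA or a stray product? The junction design, DNase treatment and single sequence-verified product all argue against them, and the planned negative controls would reveal contamination on the day.

Could uneven cDNA quality mimic a difference in a long transcript? The RNA is intact, and a far 3′ target is well placed even if reverse transcription was primed from the poly(A) tail. A reference gene that varies with fibre type would give a convincing false difference, but both references have been validated across these very muscles.

Then there is space. Five mice, two muscles, three genes and duplicates make sixty wells. A no-reverse-transcriptase well for every sample and gene adds thirty, and duplicate no-template wells add six, so even that generous layout fits on ninety-six. Each mouse supplies both muscles, giving five paired comparisons, which may miss a subtle difference but is reasonable for a substantial one.

None of the rival explanations survives, and I am confident the assay will measure relative Trisk95 mRNA as intended. Run the plate as planned.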